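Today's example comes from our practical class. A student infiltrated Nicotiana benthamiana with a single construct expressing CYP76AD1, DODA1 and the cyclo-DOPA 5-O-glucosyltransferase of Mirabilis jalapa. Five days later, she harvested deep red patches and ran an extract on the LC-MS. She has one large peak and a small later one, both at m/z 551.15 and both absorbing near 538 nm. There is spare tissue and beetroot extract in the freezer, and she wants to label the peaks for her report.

These peaks arise from a short series of reactions. CYP76AD1 supplies L-DOPA and cyclo-DOPA, while DODA1 turns L-DOPA into betalamic acid. Condensation and the addition of glucose give a red glucoside, and whichever enzyme adds the glucose decides its position.

When a leaf receives only the first two genes, that decision falls to the host. In N. benthamiana, limited evidence then points to gomphrenin I, the 6-O-glucoside. It shares betanin's mass and nearly the same absorbance, so you would need standards of both.

Now look at her construct. It includes a 5-O-glucosyltransferase, which puts the sugar exactly where betanin has it. She should expect betanin, and the ordinary comparison with beetroot will do.

First, she grinds frozen tissue from several red patches, with uninfiltrated leaf as her negative control. She extracts on ice in 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid, at 10 microliters per milligram. The cold and the ascorbate protect the pigment.

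Second, she runs those extracts and the beetroot in one session on a C18 column, using 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes. Beetroot should give betanin followed by its epimer, isobetanin, and she checks that they separate.

Third, she displays absorbance at 538 nm alongside the ion traces for m/z 551.1 and 389.1. Where 389 sits directly under 551, she reads it as a probable fragment formed by glucose loss in the instrument.

Finally, she overlays the chromatograms. Provided that her two peaks line up with the beetroot pair and are missing from the control, she labels the large one betanin and the small one isobetanin. She can then write her report.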